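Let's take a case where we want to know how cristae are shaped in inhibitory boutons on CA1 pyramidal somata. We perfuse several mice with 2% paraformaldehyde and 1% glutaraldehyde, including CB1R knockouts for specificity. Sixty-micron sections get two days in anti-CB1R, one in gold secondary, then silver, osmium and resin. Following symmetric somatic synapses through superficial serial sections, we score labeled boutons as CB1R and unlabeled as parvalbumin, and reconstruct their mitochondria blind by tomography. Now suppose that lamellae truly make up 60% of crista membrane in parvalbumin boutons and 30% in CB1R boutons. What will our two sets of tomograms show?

We identify the parvalbumin boutons by an absence of label, so we should ask what else could fall into that group. Symmetric synapses on CA1 pyramidal somata come almost entirely from two kinds of basket cell, one expressing parvalbumin and the other CCK and CB1R, which leaves missed CB1R boutons as the main possibility. These terminals carry very abundant receptor, however, and we are following each through several sections near the surface, where reagents penetrate best. A single profile might lack particles, but a whole series will rarely do so.

Even if one in ten unlabeled boutons were really a CB1R bouton, the group mean would only slip from 60% to 57%. To halve the difference, half of that group would have to be misassigned, which is implausible with this sampling. The knockouts, meanwhile, let us check that the labeling reflects the receptor.

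Our tomograms will therefore show close to the true values, with roughly 60% lamellar crista membrane in the parvalbumin set and roughly 30% in the more tubular CB1R set.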